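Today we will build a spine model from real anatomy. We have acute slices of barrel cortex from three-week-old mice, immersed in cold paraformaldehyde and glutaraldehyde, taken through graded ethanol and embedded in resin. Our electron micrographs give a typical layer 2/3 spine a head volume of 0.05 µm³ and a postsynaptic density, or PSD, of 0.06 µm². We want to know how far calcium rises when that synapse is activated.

The numbers to start from are 0.09 µm³ and 0.06 µm². Why did I change only one? This processing can leave heads much smaller than high-pressure freezing does, while PSDs keep their size, perhaps because protein scaffolds resist shrinkage. So multiply head diameter by 1.22, head volume by 1.81 and PSD dimensions by 1. Keep the head factor away from necks.

Use the raw volume, and your calcium rise comes out about 1.8 times too large. Enlarge everything, and your PSD-based conductance is about 50% too high.

These factors are provisional, and laboratories disagree, so check them. Divide each animal's tissue between your usual protocol and prompt high-pressure freezing with freeze-substitution. Measure head area and curved PSD length in about 300 random profiles per condition. Find the multiplier k on fixed head areas that minimizes χ² against the frozen distribution, and confirm that the two overlap throughout. Diameter then scales by √k, and volume by the cube of that. Compare the PSDs on their own. Finally, run your model both ways and see which conclusions survive.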